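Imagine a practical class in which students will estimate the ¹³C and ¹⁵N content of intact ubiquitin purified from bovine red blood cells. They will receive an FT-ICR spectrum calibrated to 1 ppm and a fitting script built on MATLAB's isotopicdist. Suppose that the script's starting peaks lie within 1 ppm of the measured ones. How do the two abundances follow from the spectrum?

Each carbon is heavy with probability p, and each nitrogen with probability q. The heavy-atom counts therefore follow two binomial distributions, which combine with those of the other elements to form the envelope.

A ¹³C adds 1.0033548 Da and a ¹⁵N adds 0.9970349 Da. Both move a molecule one peak along, so intensities mainly constrain the total number of heavy atoms. The 0.0063199 Da difference shifts each centroid according to the mixture. Separating p from q thus requires both intensities and accurate masses.

That requirement causes trouble when isotopicdist is edited to nearly 100% enrichment, where protein peaks can be misplaced by more than 15 ppm. Protein from bovine blood, however, has natural abundances. The simulator appears sound there, and the agreement within 1 ppm supports using it.

The students should keep the script. They step p and q by 0.1 percentage point around natural levels, match peaks within 1 ppm, and take the smallest root-mean-square intensity error. They can then report their estimates as good to about 0.1 point for carbon and 0.2 for nitrogen.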